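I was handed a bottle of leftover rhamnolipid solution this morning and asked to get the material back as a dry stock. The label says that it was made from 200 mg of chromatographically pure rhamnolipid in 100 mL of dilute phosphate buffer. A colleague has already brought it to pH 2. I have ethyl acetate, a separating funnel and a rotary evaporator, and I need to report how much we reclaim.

I'll extract it with ethyl acetate at its present pH, since the rhamnolipid is already protonated and will favor the solvent. Would this much acid cost me anything? It could in culture supernatant, where proteins and peptides probably gather into an interphase that traps product. This bottle contains only purified rhamnolipid and buffer, so that source of loss is absent, and I have no reason to readjust or screen the pH. I'll extract three times, pool and dry the upper layers, evaporate to constant weight, and report the mass as a fraction of 200 mg.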